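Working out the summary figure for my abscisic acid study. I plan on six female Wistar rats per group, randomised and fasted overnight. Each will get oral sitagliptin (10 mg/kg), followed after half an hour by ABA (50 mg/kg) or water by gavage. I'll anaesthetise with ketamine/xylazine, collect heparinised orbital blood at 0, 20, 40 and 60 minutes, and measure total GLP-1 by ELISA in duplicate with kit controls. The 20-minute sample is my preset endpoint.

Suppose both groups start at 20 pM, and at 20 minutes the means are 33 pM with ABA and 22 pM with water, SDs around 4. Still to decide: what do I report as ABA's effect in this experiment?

If this result were misleading despite good kit controls and matched baselines, the cause would have to be something those checks cannot see. Sitagliptin is one candidate, because no animal goes without it. However, both groups receive the same dose at the same time, and the water group rises by only 2 pM. A total GLP-1 assay also detects both the intact peptide and its DPP-4 cleavage product, so protection from cleavage does not itself create a signal. To manufacture the difference, ABA would have to alter sitagliptin's action enough to raise total GLP-1 by half within 20 minutes, which is unlikely. The response might differ in size without sitagliptin, but that limits generalisation and leaves this comparison valid.

A second candidate is the gavage solution, since water does not match ABA's acidity or osmolarity. The dose is about 0.19 mmol/kg, or roughly 20 to 40 mM at ordinary gavage volumes. That is a small acid and osmotic load beside the stomach's own contents or the nutrient doses used to release GLP-1, and it is unlikely to account for 11 pM.

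Ketamine/xylazine can alter gut motility and hormone secretion, and repeated bleeding adds stress. Both are shared by the groups, however, and the nearly flat control values suggest little procedural rise by the preset endpoint.

The effect to report is an 11 pM higher total plasma GLP-1 with ABA than with water at 20 minutes, 33 versus 22 pM, or 50% higher. With six rats per group and SDs of 4, the standard error is about 2.3 pM and the 95% confidence interval is roughly 6 to 16 pM. The 13 pM rise from baseline includes the 2 pM also seen in controls. The figure should show both time courses and specify fasted, anaesthetised, sitagliptin-pretreated female Wistar rats.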